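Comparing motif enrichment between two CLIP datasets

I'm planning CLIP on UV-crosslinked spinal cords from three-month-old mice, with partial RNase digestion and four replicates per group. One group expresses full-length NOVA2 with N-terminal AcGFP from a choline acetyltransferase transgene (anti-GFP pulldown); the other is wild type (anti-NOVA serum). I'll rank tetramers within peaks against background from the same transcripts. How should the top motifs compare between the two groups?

What my tetramer ranking physically reflects is the RNA crosslinked to whichever protein the antibody captures. Anti-GFP samples tagged NOVA2 in cholinergic cells, largely motoneurons, while anti-NOVA serum samples endogenous NOVA, typically both NOVA1 and NOVA2, across the cord. The transcripts will differ, but both proteins recognize YCAY clusters through very similar KH domains, and using background from the same transcripts removes much of the difference in sequence composition.

Could the tag change the sequence preference? To replace the top motifs, it would have to alter how the KH domains contact bases, or redirect most of the protein to other sites. AcGFP is monomeric and sits at the N terminus of a full-length protein with its binding pockets intact. I can imagine the tag or the transgene's expression level shifting occupancy at weaker sites, which could matter for an individual peak, but a new specificity across thousands of peaks is very unlikely.

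I also wonder whether the datasets could agree for the wrong reason. UV crosslinking favours uridine, and both libraries share RNase and ligation biases. If neither pulldown captured specific NOVA binding, though, I'd see generic U-rich words and fragments of abundant RNAs, with no particular preference for YCAY. These biases might lift UCAU relative to CCAC, but they would not produce the whole family, so real binding should be easy to recognize.

I therefore expect essentially the same top motifs in both groups. YCAY tetramers should dominate, with UCAU probably at or near the top and CCAU, UCAC and CCAC also enriched, alongside overlapping words such as CAUC, CAUU and UUCA. Enrichment scores should correlate strongly, with minor changes in rank and magnitude. Motoneuron-specific differences should appear in which transcripts and sites are occupied, while the recognition motif stays the same.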